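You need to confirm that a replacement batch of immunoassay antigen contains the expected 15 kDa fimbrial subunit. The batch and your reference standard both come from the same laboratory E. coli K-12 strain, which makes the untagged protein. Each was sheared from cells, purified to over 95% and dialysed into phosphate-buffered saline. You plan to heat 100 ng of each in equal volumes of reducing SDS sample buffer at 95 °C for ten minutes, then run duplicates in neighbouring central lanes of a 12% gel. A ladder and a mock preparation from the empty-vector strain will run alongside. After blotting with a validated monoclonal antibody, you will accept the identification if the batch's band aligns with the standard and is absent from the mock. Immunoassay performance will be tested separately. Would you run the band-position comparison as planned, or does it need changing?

Two lanes can be compared by position only if the same protein would run alike in both. Here the batch and standard come from the same strain, carry no tag and have been purified into the same buffer. I have no reason to expect differences in processing or salt to shift one band. At 100 ng neither lane is overloaded, and neighbouring central lanes keep gel distortion small. If the subunit migrates oddly for its mass, the standard will do so too.

Fimbriae can be stubborn assemblies, and some resist hot SDS unless they are first treated with acid. I am not told that this type does. Both samples get identical reduction and heating, and if they failed to dissociate, I would see a missing monomer or material high in the standard lane, judged against the ladder. That would be an evident failure, with little chance of passing as a 15 kDa match, so it doesn't justify adding a harsher treatment in advance.

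A 15 kDa protein runs fairly low on a 12% gel, where similar sizes are not sharply separated. Could a different small protein line up with the standard and be accepted? It would also have to bind the validated monoclonal antibody and be absent from the empty-vector preparation. A host protein, including one of the strain's own fimbrial subunits, is very unlikely to do both. A higher percentage gel would sharpen the size comparison, but the identification draws most of its strength from the antibody and the mock.

The blot could miss the loss of a few residues, and it says nothing about native folding. Neither is part of the claim that the batch contains the expected subunit, and any effect on its usefulness belongs to the separate immunoassay test.

I would run the comparison as planned. If the duplicate bands align with the standard near 15 kDa and the mock is blank there, I will accept the identification with high confidence.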